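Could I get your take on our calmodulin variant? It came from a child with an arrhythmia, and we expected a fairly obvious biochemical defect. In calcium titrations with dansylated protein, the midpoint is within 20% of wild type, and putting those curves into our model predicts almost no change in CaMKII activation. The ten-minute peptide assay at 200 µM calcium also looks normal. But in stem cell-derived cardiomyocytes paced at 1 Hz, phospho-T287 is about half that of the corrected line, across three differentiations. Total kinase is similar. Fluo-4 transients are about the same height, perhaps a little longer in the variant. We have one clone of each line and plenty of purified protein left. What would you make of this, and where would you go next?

My best bet is a kinetic defect that neither assay would see. Similar midpoints can conceal different on and off rates, and ten minutes in saturating calcium hides both slow activation and weaker kinase binding. A complex that falls apart faster could accumulate much less phospho-T287 with each beat.

A clonal difference is a close second, especially as only one of six calmodulin alleles is presumably affected, so halving phosphorylation implies a dominant effect. Third, normalised Fluo-4 signals can hide differences in diastolic calcium, which Fura-2 would reveal.

Since you have protein, first titrate unlabelled calmodulin against CaMKIIδ at about 0.5 to 2 µM buffered free calcium, reading phospho-T287 at 5 to 30 seconds. Then measure calcium release by stopped flow with Quin-2, with and without kinase or its binding peptide. Compare wild type, variant and a 5:1 mixture, and run the measured rates through your model at 1 Hz. Give each lobe its own kinetics and let partly loaded calmodulin bind kinase. Equilibrium curves can overestimate activation because a brief transient rarely fills both lobes together. The size of that error in paced cells is uncertain, so compare both versions of the model.

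Meanwhile, start deriving two more clones per genotype, since three differentiations still test only one. A defect that survives mixing would support a direct mechanism. If the protein behaves normally but new clones reproduce the result, look at phosphatase activity and localisation. I'd also record L-type current inactivation, because impairment could explain the longer transients and the arrhythmia independently of CaMKII.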